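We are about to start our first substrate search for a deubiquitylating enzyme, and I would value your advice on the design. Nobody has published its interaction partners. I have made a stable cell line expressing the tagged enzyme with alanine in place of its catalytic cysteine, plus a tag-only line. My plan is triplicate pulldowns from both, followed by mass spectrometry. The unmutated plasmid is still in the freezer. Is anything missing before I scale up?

Thaw the unmutated plasmid and make wild type your principal bait, since nobody has shown that your mutant traps. Such a mutant can miss a substrate that the active enzyme pulls down, apparently because free ubiquitin occupies its binding site. Support for this is limited to one enzyme, so keep your mutant in the experiment too.

First, blot trial pulldowns from all three lines for ubiquitin, retaining the 8–17 kDa part of the gel. Prominent mono- or di-ubiquitin specific to the mutant suggests an occupied site, whereas a slowly migrating smear suggests captured conjugates.

In the full experiment, score each bait separately against the tag-only line. Twofold enrichment at a 5% false discovery rate is a reasonable first cutoff. Pool both lists, and annotate them with log2(mutant/wild type) after correcting for bait recovery. Keep reproducible wild-type-only partners, and pursue them first if the mutant carries free ubiquitin.

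Finally, verify your favourites by reciprocal and endogenous immunoprecipitation, and test whether recombinant enzyme removes their ubiquitin.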